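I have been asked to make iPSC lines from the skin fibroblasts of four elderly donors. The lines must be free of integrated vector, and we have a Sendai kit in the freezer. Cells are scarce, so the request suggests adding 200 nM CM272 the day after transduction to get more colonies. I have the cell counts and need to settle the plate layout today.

I should leave CM272 out of these Sendai wells, because it could cost me every colony. The drug switches on interferon response genes, which probably stop the vector replicating its RNA. Without the vector's factors, the drug has nothing to assist. My instinct is to plate spares, but that would only spend scarce cells on the same failure. If we want the boost, I will switch to episomal plasmids and treat after transfection. The evidence is thin and the mechanism unproven, so I could try the combination separately, using only cells we can afford to lose.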